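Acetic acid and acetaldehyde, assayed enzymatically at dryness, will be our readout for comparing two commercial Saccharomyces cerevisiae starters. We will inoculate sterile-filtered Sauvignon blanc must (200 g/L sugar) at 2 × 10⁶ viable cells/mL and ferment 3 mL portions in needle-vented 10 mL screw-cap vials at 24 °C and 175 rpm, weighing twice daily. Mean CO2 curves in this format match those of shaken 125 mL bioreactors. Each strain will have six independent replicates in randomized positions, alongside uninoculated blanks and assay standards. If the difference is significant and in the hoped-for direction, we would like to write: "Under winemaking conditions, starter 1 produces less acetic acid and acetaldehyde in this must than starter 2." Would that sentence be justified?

The assays register what remains at dryness, which is production minus reuptake and escape, plus anything formed by oxidation. Standards cover assay performance, and randomized replicates cover position effects. I need to know whether the vial itself could create a strain difference.

Acetaldehyde is volatile, so I'll start with stripping. My 0.6 g of sugar yields about 160 mL of CO2, but gas per volume of must is the same at any scale. With an air-to-liquid partition ratio near 0.003, I expect losses around 15% at most by that route, similar for both strains.

What about gas coming in? Seven millilitres of headspace air holds about 2 mg of oxygen, or over 600 mg per litre of must, whereas a white wine fermentation typically receives around 10. CO2 will flush much of it out, but shaking a shallow liquid feeds oxygen to the yeast before then. As fermentation fades, air can return through the needle, just before I sample.

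That bears directly on both readouts. Oxygen changes the redox balance governing acetate formation, and late exposure promotes oxidation of ethanol to acetaldehyde. Strains need not respond equally, so a ranking here could vanish or reverse in a tank.

Do the matching CO2 curves rule this out? They track bulk sugar conversion, and even 200 mg/L of either product equals only 0.1% of the sugar mass. Besides, the reference bioreactors were shaken too. The blanks contain no yeast, and all six replicates would share the bias.

Oxygen exposure is unmeasured, so the ranking might hold, but "under winemaking conditions" would not be justified. I would run the comparison and write: "In shaken, needle-vented 3 mL fermentations of this must, starter 1 left lower acetic acid and acetaldehyde concentrations at dryness than starter 2."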